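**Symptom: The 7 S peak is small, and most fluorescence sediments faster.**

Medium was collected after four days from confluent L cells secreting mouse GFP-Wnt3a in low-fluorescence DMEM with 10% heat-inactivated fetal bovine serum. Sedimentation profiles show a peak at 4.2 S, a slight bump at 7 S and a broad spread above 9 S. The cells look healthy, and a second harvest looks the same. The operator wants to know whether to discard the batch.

The telling detail is the heat-inactivated serum. Treatment at 56 °C appears to damage afamin, the carrier in the 7 S complex, so this profile is expected. Another harvest with that serum will not help. Large assemblies account for roughly half the signal even when afamin is intact.

1. Obtain unheated serum and divide one lot into three portions. Leave one untreated, heat the second, and heat the third before adding purified afamin. Then condition media in parallel, including medium from nonexpressing cells. This comparison matters most, because the loss must be measured for your lot and heating time.
2. Spin at 42,000 rpm and 20 °C with fluorescence detection. Avoid detergent and concentration, which can alter assembly.
3. Fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the measured viscosity and density, v̄ is partial specific volume, and w denotes water at 20 °C.
4. Assign 7.0 S to the afamin complex, 9.6 S to the probable trimer, and faster material to larger assemblies. Monomer should be negligible. A 4.2 S peak shared with the blank is albumin-associated background.
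5. Compare fractions of total area, since height exaggerates narrow peaks. Leave the larger species without masses, as they shift on dilution and may include serum components.
6. Confirm that added afamin rescues the 7 S peak and that afamin immunodepletion shrinks it.
7. Before discarding anything, compare reporter activity per background-subtracted GFP fluorescence. Also co-culture with cells secreting the Frizzled8 cysteine-rich domain or sFRP2. Signal should move to about 6.0 S or, less efficiently, 5.4 S, respectively. Inactive disulfide-linked oligomers dissociate poorly with Frizzled8.

The batch is probably still active. If you specifically need afamin-bound Wnt3a, remake it with unheated or supplemented serum.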